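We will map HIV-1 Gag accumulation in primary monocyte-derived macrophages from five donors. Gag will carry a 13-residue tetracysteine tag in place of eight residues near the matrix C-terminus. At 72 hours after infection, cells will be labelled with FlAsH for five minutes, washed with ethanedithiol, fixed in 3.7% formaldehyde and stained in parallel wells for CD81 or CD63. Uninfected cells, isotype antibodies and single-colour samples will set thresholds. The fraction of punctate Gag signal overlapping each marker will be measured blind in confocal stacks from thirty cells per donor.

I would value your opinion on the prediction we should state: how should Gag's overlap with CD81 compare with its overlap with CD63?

The prediction depends on where macrophages accumulate Gag. Much of it collects in apparently internal compartments that are deeply folded domains of plasma membrane. These are rich in CD81, whereas most CD63 resides in late endosomes and lysosomes, with some recruited to the virus-containing compartment.

One risk is that FlAsH binds other cysteine-rich proteins, creating false puncta. These would have to rival the true signal to obscure the ranking. Brief labelling, the ethanedithiol wash and thresholds from uninfected cells make that unlikely for concentrated Gag. A second is that the tag redirects Gag. However, membrane targeting depends chiefly on the N-terminal myristate and basic patch of matrix, and its C-terminal region tolerates small insertions. Finally, abundant CD63 vesicles may lie too close to Gag for confocal imaging to separate them. This would raise apparent CD63 overlap and narrow the gap, but is unlikely to outweigh a marker lining the compartment itself.

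The prediction to state is that a larger fraction of punctate Gag will overlap CD81 than CD63, with substantial CD81 overlap and only partial CD63 overlap. This would be consistent with accumulation in a plasma-membrane-derived compartment distinct from conventional late endosomes.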